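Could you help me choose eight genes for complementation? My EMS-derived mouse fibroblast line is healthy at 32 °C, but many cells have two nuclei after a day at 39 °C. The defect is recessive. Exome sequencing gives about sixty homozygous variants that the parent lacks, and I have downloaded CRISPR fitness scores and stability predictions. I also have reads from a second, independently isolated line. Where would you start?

Start with those paired nuclei. Stain actin, tubulin and DNA in warm and cool cultures to see where division breaks down, then rank your genes by their connection to that step or nearby ones.

Make sure the sixty include premature stops, frameshifts and canonical splice variants. It is tempting to assume that a null would also fail at 32 °C, but some genes become necessary only in the heat. For the same reason, do not demote genes using fitness scores obtained at 37 °C.

Give your first slots to strong functional matches, whether they are conserved substitutions in essential genes or damaging changes in dispensable ones. Share the rest between those groups, as we do not know how common the second is. Promote anything also hit in your other line, even if that line looks somewhat different.

Look for rescue with wild-type but not mutant cDNA, and blot for protein at 32 °C. Finally, recover parental knockouts at 32 °C and test them at 32, 37 and 39 °C. Heat sensitivity reversed by re-expression shows that heat creates the need.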